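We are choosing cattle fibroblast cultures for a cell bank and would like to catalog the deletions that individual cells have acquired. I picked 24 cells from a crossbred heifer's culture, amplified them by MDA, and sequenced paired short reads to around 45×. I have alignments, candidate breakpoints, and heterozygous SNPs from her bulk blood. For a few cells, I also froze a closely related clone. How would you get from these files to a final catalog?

Use pairs covering both a breakpoint and a SNP to distinguish deletions from MDA chimeras. The crucial choice is to tolerate one apparently intact read on the deleted chromosome. Faulty mapping and clipping create such reads, and banning them sacrifices something like 30% of real deletions.

1. Assemble a consensus of the clipped bases at each breakpoint. A read supports the deletion if it matches at over 70% identity and is either clipped within 3 bp or unclipped but mismatched to the reference. Add flanking pairs whose inserts exceed the mean by over three standard deviations.

2. Require two supporting reads, and assign the deletion to the SNP allele with more support. Reject it if any linked SNP shows two or more non-supporting reads on that haplotype, or any support on the other.

3. Reject sites where over 40% of supporting pairs are inverted or internal heterozygous SNPs average over 10% minor allele fraction.

4. Remove events present in blood or lacking informative coverage there.

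5. Control the artifacts your tolerance lets through. In each cell, let T(c) be candidates with c supporting reads divided by positions with c phaseable reads. Fit T(c) = k1 + E(c), with E(c) = k2·exp(−k3(c−2)) and no negative parameters. This assumes that true events are independent of depth while errors fade. Keep calls reaching the smallest threshold where ΣE/ΣT, summed upward from it, is below 0.1. Drop cells that fail to fit or show no decay.

6. Scale k1 to the genome for each cell's total, since much of the genome cannot be phased.

Performance in cattle needs checking. Measure recovery of her phaseable heterozygous germline deletions allowing zero violations and then one, and repeat if depth or chemistry changes. Assess precision with unamplified DNA from your clones, because resequencing MDA product preserves early chimeras. Evidence is mostly for deletions under 100 bp, so keep kilobase calls provisional, particularly with junction homology, and look inside them for lost depth and heterozygosity.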